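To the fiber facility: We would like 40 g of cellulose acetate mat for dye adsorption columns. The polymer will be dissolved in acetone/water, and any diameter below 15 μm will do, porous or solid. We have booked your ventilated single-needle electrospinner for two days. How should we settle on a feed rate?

You are looking for an upper limit, and such searches usually end at the first bad result. That finds the edge of one working range, but misses any second range where supply and evaporation balance differently.

With your volatile solvent, early clogging could persuade us that 40 g is out of reach. Ethyl cellulose in aqueous ethanol falters near 10 mL/h, yet spins steadily from a plain needle at 100–150 mL/h, probably by outpacing drying at the tip. Its cone retracts, and its porous, bead-free microfibers are more uniform than at 1 mL/h.

We can only suspect the same of your acetate, so bring enough for ten minutes each at 1, 10, 30, 60, 100 and 150 mL/h, plus repeats. We will spin downward, continue through poor settings, and vacuum-dry, weigh and image each deposit. Production will use the fastest rate that repeatedly gives steady jetting and separate, bead-free fibers.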